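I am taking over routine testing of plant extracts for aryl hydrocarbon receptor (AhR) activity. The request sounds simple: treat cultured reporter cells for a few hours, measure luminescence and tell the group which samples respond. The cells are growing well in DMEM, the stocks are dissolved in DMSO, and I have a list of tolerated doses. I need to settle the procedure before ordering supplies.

First I need an untreated well that is actually quiet. Dark storage does not stop DMEM from activating AhR, sometimes to hundreds of times the saline signal. Including 10% fetal bovine serum reduces this too inconsistently to help comparisons. Real responses could disappear into that background.

So I will grow the cells overnight as normal, rinse, and expose them for four hours at 37°C in warm phosphate-buffered saline lacking calcium and magnesium. Extracts, vehicle and a positive control will have equal DMSO and triplicate wells, with and without 10 µM CH-223191 to test receptor dependence. After checking attachment, I will lyse, normalize to Renilla or check viability separately, and divide by that fluid's vehicle average.

Pure adult human serum also goes on the order. It offers another low baseline, but can reverse which sample looks strongest, so I will retest leading extracts there and report both results. CYP1A1 mRNA will provide confirmation.

This advice rests on sparse carcinoma-cell data. Running vehicle with and without antagonist in all three fluids on different days will show how our line behaves.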